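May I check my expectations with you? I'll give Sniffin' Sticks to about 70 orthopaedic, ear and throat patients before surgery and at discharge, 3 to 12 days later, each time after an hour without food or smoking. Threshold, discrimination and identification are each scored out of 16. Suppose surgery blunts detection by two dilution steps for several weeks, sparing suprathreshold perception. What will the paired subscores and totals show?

Let's start with the scoring. Each dilution step is one threshold point, and poorer detection lowers the score, so we subtract two from threshold and carry that into the total out of 48.

Now, what else differs between visits? Discharge timing varies, but recovery would have to begin within 12 days to shrink the effect, and we have supposed it lasts several weeks. Everyone is therefore retested while affected.

Familiarity does not cancel with pairing, because the postoperative test always comes second, and early leavers may remember more. To hide the fall in the total, practice would need to add two full points. Without feedback on answers, we would roughly expect a fraction of a point per subtest, and remembering odours offers little help in finding a faint one among blanks.

So we expect mean threshold to fall by about two points, discrimination and identification to stay essentially level, and the total to fall by about two. Individuals will scatter, but 70 pairs should show the shift, most clearly in threshold. Many patients will still have totals in the normal range.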